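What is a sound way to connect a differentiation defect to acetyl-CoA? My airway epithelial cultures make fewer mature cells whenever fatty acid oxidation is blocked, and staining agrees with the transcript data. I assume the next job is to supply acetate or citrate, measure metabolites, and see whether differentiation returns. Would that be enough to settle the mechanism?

That plan can mislead you, because either supplement can produce the very defect you hope to cure. This can happen at 5 mM with pH corrected, conceivably through feedback on fatty acid oxidation. Showing that acetyl-CoA rose would not expose the problem. Support for this effect is slim, so test it locally before any metabolite work.

Use at least three independent cultures, equalize sodium and pH, and keep a day 0 reference. Obtain mean log expression for vehicle (V), blocker (I), supplement only (S), and the combination (B). The rescued share, (B − I)/(V − I), should top out around (S − I)/(V − I). When that maximum approaches zero, failure tells you nothing, and you should try lower doses. A harmless supplement that reaches the right pool still gives a useful test.

Also ask whether inhibiting SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA, mimics the defect with oxidation untouched. Ciliation can decline, though findings conflict across labs. If yours holds steady, check depletion by histone acetylation and try knockdown or BMS-303141 before moving on.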